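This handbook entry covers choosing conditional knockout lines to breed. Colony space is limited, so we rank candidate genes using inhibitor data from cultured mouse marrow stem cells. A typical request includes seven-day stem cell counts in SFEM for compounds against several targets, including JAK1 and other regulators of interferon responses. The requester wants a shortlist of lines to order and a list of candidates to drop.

1. Retest every apparently inactive interferon-linked compound in polyvinyl alcohol (PVA) medium before dropping its target. Albumin-containing SFEM promotes differentiation and inflammatory cytokines, and it can conceal a dependency even at increased doses. A false negative here eliminates a worthwhile mouse line.
2. Prepare F-12 with 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Find the lowest effective dose in this medium, where background inflammation is low.
3. Give each donor vehicle and inhibitor arms in both media, so that donor differences cancel. Plate 100,000 Lin−cKit+ cells/ml on fibronectin at 5% oxygen. Replace two-thirds of the medium, including drug, every two to three days.
4. Record absolute Lin−Sca-1+cKit+CD150+CD48− counts on days 3 and 7, because frequencies can disguise losses. Compare log(inhibitor/vehicle) between media with a paired test.
5. Keep targets whose inhibition lowers yield in PVA, provided a second compound agrees. Check target engagement in both media, since albumin may simply bind the drug.
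6. Label the shortlist by medium. Dependence in culture may not hold for dormant stem cells in the animal.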